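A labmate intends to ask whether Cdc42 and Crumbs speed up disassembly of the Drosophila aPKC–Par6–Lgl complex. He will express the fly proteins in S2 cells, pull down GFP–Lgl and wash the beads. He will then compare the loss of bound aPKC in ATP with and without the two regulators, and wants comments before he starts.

Most people would add ATP straight after washing. With the human complex, that alone releases most aPKC–Par6 in minutes and masks regulation, whereas Mg-ADP preloading makes efficient release depend on regulators too. Whether fly proteins follow suit is an open question. He should preincubate beads with and without 10 µM ADP in 10 mM MgCl2 at 16 °C, add 100 µM ATP with and without regulators, and blot at 2.5 and 15 minutes. If ADP stops a rapid loss and regulators bring release back, he should preload for all his dissociation kinetics.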